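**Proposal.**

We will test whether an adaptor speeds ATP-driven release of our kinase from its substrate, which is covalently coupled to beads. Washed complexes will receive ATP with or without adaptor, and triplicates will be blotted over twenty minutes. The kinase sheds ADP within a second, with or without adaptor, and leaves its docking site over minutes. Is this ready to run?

**Review.** Substrate leaching would be the usual concern, but covalent coupling answers it.

Washing before a kinetic measurement can remove a weakly bound component and with it a regulated step. Bead-isolated aPKC–Par6–Lgl behaves as though it has lost its ADP, so ATP bypasses the slow departure that Cdc42 and Crumbs appear to accelerate. That assay needs Mg-ADP preloading, followed by modest ATP at low temperature.

The distortion requires ADP departure to limit the rate. Yours takes under a second in a process lasting minutes, and the adaptor doesn't alter it, so an empty pocket skips nothing that matters. Proceed as written, adding ATP directly to the washed beads and comparing the two release curves.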